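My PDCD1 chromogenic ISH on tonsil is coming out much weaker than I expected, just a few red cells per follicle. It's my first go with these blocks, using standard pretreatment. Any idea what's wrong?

My best bet is under-pretreatment, since tonsil should show plenty of PDCD1-positive T cells in germinal center light zones. Run PPIB and dapB on adjacent sections, alongside a known good control slide.

1. If only the tonsil PPIB is weak, suspect overfixation. Try extending retrieval from 15 to 30 minutes, and separately protease from 30 to 40.
2. If that doesn't help, the RNA is probably degraded. Use fresh sections from a newer block.
3. If the control slide is also weak, check the 40°C incubations, mix Fast Red just before use and avoid alcohol afterward.
4. If PPIB is strong and dapB clean, the follicles may simply be quiet or cut tangentially. Check with PD-1 IHC, and look at 40x, because cells with few dots are easily missed. Dark, crowded nuclei may also hide dots. Fast Red fluoresces, so you can check the same slide through a TRITC/Cy3 filter, comparing with dapB at the same exposure.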